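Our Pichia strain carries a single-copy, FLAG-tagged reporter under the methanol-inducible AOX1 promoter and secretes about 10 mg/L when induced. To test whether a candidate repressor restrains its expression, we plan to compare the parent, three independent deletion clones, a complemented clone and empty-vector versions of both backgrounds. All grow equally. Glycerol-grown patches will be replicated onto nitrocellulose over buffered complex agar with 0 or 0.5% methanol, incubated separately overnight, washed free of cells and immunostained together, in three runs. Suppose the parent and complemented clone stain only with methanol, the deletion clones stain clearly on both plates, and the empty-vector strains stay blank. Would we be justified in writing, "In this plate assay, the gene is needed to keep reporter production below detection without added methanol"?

The stain registers antibody-reactive material left on the membrane after the cells are washed away, so the first concern is whether anything besides reporter could mark the deletion patches. Residual cells, endogenous enzyme activity or a cross-reacting protein might do so, and a deletion could increase any of them. However, these would also appear in the empty-vector deletion strain, which is blank. An unrelated mutation is likewise answered by three independent clones and by complementation.

Unintended induction is the next possibility. Methanol is volatile, but the plates are incubated separately, and any trace in the complex medium would also reach the parent. Glycerol carryover and its exhaustion could affect AOX1 expression, but the strains share the same history and grow equally. The wording "without added methanol" also makes no claim that the medium is free of every inducer.

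A subtler concern is that the deletion releases reporter that the parent makes but retains, for instance through lysis. Yet the parent demonstrably secretes this protein, and its induced patches show that export, capture and detection all work. That explanation would require a substantial hidden pool of a normally secreted protein, freed by damage that leaves growth unchanged. It is strained, and the sentence is in any case confined to production as this plate assay detects it.

The blank parent could still make a little reporter, and strong staining could be saturated. Those limits would undermine a claim of complete silence, a fold change or full derepression, but "below detection" asserts none of these. Nor does saying that the gene is needed imply that its product binds the promoter or acts directly on transcription.

Given the stated pattern across all three runs, the sentence is justified as written, and I would proceed without further controls.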